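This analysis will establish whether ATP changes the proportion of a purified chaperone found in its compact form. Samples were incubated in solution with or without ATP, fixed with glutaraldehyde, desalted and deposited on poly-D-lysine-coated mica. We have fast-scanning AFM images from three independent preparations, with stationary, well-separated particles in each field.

Most analysts would first classify the particles by shape and compare the proportions, and we will do exactly that. Polylysine becomes a concern when a protein must respond while attached, because tight binding may restrain its subunits and the positive coating may sequester ATP. Such experiments call for weaker adsorption. These chaperones met ATP in solution and were fixed before touching mica, so the coating had no opportunity to suppress their response.

We will flatten all images identically and exclude aggregates and particles cut by the image edge. With sample labels hidden, we will measure each particle's length and height and apply one definition of compactness, set beforehand. Every eligible particle will count once, and no symmetry will be imposed, since selecting or symmetrizing attractive shapes can exaggerate a difference.

For each preparation, we will divide compact particles by all eligible particles and subtract the untreated fraction from the ATP-treated fraction. We will report the mean difference and its uncertainty across preparations as a description of the fixed populations.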